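Fluorescence counts on filters are meant to show how many diatoms house the cyanobacterium Richelia. Observers look for orange filaments, but in certain blooms the filaments are unaccountably red, like the surrounding chloroplasts, and a thriving partnership goes unrecorded.

Protein blots can also omit something present. Antibodies against the HIV subunit gp41 may reveal it when free, yet fail to show it within its uncleaved precursor, again for unknown reasons. The shared pattern is that a signal dependable for one form fades for another.

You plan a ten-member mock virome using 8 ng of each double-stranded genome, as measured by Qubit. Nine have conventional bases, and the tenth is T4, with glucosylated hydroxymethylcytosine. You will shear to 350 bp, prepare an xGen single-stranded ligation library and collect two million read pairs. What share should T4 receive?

Notice that a single signal stands for quantity across different chemistries. Wherever one form gives less signal, some of it escapes the tally.

| Case | Signal | Form overlooked | Mistake |
|---|---|---|---|
| Diatoms | Orange glow | Red symbiont | Hosts called empty |
| Blot | Antibody staining | Probable precursor | Cleavage overstated |
| Virome | Dye fluorescence | Modified DNA | Stock thought dilute |

The last case has an extra step, because you pipette more of a stock that seems dilute. T4 should therefore exceed 10%, creating a false impression of library bias.

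The size of the effect cannot come from analogy. Qubit seems to read T4 about threefold low, probably through interference with the dye. Ligation recovers it reasonably well, while multiple displacement amplification gives a share hundreds of times smaller, or at least about a hundredfold.

Multiply T4's nominal mass by three and renormalise: 24/(24 + 72) gives 25%, leaving about 8% for each other genome. This may run somewhat high. To refine it, measure the clean stocks by absorbance too, and replace three with T4's absorbance-to-Qubit ratio divided by the others' typical ratio.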